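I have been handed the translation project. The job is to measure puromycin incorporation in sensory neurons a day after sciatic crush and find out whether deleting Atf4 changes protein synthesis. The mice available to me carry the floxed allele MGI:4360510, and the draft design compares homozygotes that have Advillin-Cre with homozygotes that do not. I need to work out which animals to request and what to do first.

A puromycin comparison can reveal ATF4's role only if the controls make ATF4. Mine might not, since Cre-negative homozygotes from at least one colony of this line show no detectable induction in injured ganglia. I will assume mine are deficient, which would make equal labeling uninformative.

I need an ATF4 blot of resting and 24-hour post-crush ganglia, with p-c-Jun confirming injury and a strong wild-type band. If homozygotes match, I will verify loss with Cre. If not, I will use knockdown with wild-type controls. Today I am requesting three Cre-negative homozygotes and three wild-type littermates.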